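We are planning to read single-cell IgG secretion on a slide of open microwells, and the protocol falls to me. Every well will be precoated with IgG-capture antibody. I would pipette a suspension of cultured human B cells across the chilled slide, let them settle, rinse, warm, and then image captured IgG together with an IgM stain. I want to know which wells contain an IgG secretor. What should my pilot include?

Each well's fluorescence will reflect whatever its coating bound from the moment I added cells, including the time when one pool of liquid covered the whole slide. The antibody takes IgG from any source, and a normal rinse leaves it bound.

In nanovials, cultured human B cells loaded this way give false IgG signal around IgM-positive cells even on ice, and soluble anti-IgG lessens it. My open wells could have the same problem, but that remedy comes from nanovials, so here I'll try it against a control.

I'll divide one cell batch between two slides. For one, I'll add soluble anti-IgG before pipetting, starting from the 25 µg/mL used in the cell suspension for nanovials. The other gets no blocker. Both will settle cold, and I'll rinse both before warming, since remaining blocker could compete for fresh secretion. Capture time, staining and exposure will match.

I'm looking for dimmer IgM-positive wells, not necessarily blank ones, with the bright wells still bright. If I see that, the blocker goes into the protocol, and I'll call secretors against each slide's IgM-positive wells.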